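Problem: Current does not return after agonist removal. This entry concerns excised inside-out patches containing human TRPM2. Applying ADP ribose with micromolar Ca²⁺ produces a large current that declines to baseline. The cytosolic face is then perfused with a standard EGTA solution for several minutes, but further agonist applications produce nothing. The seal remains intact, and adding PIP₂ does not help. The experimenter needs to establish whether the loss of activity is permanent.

Likely cause: The wash may still contain too much Ca²⁺. A 1 mM EGTA solution leaves about 1 nM, far below what activates the channel. However, the inactivated state appears to bind Ca²⁺ much more tightly and remains trapped.

Remedy: Lower free Ca²⁺ to low picomolar levels with 10 mM CDTA (trans-1,2-diaminocyclohexanetetraacetic acid) in 140 mM Na-gluconate and 10 mM PIPES, adjusted to pH 7.1 with NaOH. Exclude Mg²⁺, which competes for the chelator, and ADP ribose, which stabilizes the Ca²⁺-bound inactivated state. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every bath solution. Try washes from ten seconds to several minutes. Probe sparingly with 1–2 s agonist pulses, because recovered channels inactivate again unusually fast. Expect part of the current to return.

Confirmation: Give one patch an EGTA wash and then an equally long CDTA wash. A response only after CDTA supports trapping.

Limits: The human evidence is qualitative, the picomolar level is calculated, and CDTA might also strip structural metals. The result does not establish recovery in living cells.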